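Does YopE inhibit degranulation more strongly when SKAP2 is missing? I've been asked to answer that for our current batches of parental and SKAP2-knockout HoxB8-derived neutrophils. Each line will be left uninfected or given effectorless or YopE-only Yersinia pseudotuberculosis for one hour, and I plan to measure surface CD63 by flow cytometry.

I would want a cargo assay if this involved YopH alone, where CD63 lingers despite blocked myeloperoxidase release, at least across assays using different doses. But my effector is YopE. With it, both readouts fall partly in parental cells and further without SKAP2, so CD63 answers this very question. The layout already covers each line's resting level.

I'll subtract those uninfected values, calculate YopE's inhibition relative to each line's effectorless increase, and compare the lines across independent repeats. I'm going ahead with CD63 alone.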